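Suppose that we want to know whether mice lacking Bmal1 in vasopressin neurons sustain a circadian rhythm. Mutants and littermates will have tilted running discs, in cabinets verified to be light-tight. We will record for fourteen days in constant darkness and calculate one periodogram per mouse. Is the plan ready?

Stray light could impose a rhythm, but the verified cabinets dispose of that worry. The real difficulty is that a claim about persistence rests on a brief look at one output. A fragile rhythm may fade slowly in one behaviour while surviving in another, and its early cycles can carry a pooled test. A fortnight of disc running could therefore pass mice whose running is about to become arrhythmic.

On conventional wheels, most mice of this genotype can lose their rhythm after 10–20 days in darkness, although a weak home-cage rhythm usually survives. The effect is unexplained and varies among laboratories, and whether discs share it needs checking.

Revise the plan without assuming that exercise supports the clock. Record for about four weeks with motion sensors alongside the discs, ideally adding a group without discs. Apply chi-square periodograms to equal early and late windows, such as days 1–10 and 19–28. Verify that controls stay rhythmic and mutants still run enough to score, then report the fraction rhythmic for each readout in each window.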